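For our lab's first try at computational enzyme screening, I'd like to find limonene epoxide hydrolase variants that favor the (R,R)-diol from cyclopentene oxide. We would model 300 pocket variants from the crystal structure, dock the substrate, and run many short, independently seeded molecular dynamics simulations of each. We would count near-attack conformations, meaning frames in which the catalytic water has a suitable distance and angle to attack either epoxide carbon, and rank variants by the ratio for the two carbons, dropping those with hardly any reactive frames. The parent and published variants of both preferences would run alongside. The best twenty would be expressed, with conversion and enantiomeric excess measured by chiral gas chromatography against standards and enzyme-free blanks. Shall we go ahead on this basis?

Let's see first whether the sampling is affordable. If each variant gets twenty runs of 100 picoseconds, 300 variants cost 600 nanoseconds, which is days to a couple of weeks on a modest GPU setup. Compute won't run out.

Could the runs be too short? Water and substrate jiggle within picoseconds, while side chains may take nanoseconds or longer to rearrange, so any single trajectory remembers its start. But independent seeds spread you over nearby arrangements, and this substrate is small and fairly rigid. Some starting bias will remain, and if it is serious, your published variants of both preferences should come out wrongly ordered.

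Then I wonder about the ratio blowing up. Three frames against none would look wonderfully selective in a dead enzyme. You already drop variants with hardly any reactive frames, though, and you measure conversion, so that objection goes.

The deeper worry is that geometry isn't a barrier height. At room temperature, 80 percent enantiomeric excess means a ninefold rate ratio, or about 1.3 kilocalories per mole, and I wouldn't trust frame counts to that accuracy. Here, however, the chemistry helps. Cyclopentene oxide is meso, so its two carbons are equally reactive until the pocket distinguishes them, and attack with inversion at one or the other gives opposite diols. Positioning should therefore carry much of the selectivity, and many errors should cancel in the ratio. You also only need enrichment. If just one pick in five were good, twenty would give you about four hits.

Could the assay mislead you? Spontaneous hydrolysis gives racemic diol and might outpace a sluggish variant, diluting its excess. Your enzyme-free blanks measure that contribution, and the standards establish which peak is (R,R). A few variants may express badly, but twenty leaves room for losses.

I'm fairly confident this will enrich for the preference you want, though much less so that the predicted ratios will match the measured ones. None of these objections calls for a change, so yes, go ahead as you've described.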